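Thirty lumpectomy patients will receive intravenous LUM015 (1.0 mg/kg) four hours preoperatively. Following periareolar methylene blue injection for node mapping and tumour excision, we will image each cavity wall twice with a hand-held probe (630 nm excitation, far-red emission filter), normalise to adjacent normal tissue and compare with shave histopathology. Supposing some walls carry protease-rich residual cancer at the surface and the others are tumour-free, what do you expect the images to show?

Protease-rich cancer should activate LUM015 and release its Cy5 fluorescence, but you are putting a second far-red fluorophore into the same breast. Methylene blue absorbs substantially at 630 nm and emits around 685 nm, overlapping Cy5 emission near 670 nm. Your filter is unlikely to separate them, so the question is how much of each is present.

As rough estimates, a 70 kg patient receives 3 µmol of LUM015, taking its mass as a little over 20 kDa. That gives about 1 µM in plasma and probably tenths of a micromolar or less of activated probe in tumour. A typical 2–5 mL injection of 1% methylene blue delivers about 60–150 µmol locally, at around 30 mM. Even if it is thirty to a hundred times dimmer per molecule, something like 3–30 µM would rival the tumour signal. The injection could thus be diluted a thousandfold and still interfere.

Lymphatic drainage and reduction to the colourless form are unlikely to remove enough within an operation, and irrigation won't extract dye from tissue. Heavily stained areas may also absorb excitation and emission light and self-quench, hiding cancer. Normalising to adjacent tissue won't rescue this, because the dye spreads unevenly: a stained benign wall gives a high ratio, while a stained reference lowers a true tumour ratio. Both images will reproduce the same artefact.

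I would expect strong, patchy, possibly saturating fluorescence on both tumour-free and involved walls, following dye spread and agreeing poorly with histopathology. Distant, unstained walls may retain tumour contrast, but you cannot count on that. Map the nodes with technetium-99m without methylene blue, or inject the dye only after cavity imaging, accepting that excision may alter drainage. Check any substitute dye under this probe before enrolling patients.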